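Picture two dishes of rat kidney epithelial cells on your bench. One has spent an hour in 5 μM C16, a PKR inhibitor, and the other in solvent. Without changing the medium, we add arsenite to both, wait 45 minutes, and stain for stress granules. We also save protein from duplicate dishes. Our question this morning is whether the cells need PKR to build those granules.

Most of you will reason that arsenite uses HRI, so the dishes should match. In fact, you should expect the C16 dish to be nearly free of granules, with eIF2α just as phosphorylated. Knowing the stressor's kinase does not tell you what an inhibitor will do.

C16 shares an effect with actinomycin D: it moves HuR and TIA-1 from nucleus to cytoplasm. We think incoming RNA-binding proteins soak up the released mRNA that would otherwise condense.

So before crediting PKR, find out where HuR is. Stain it after drug alone and after drug plus arsenite. In every cell, divide the nuclear mean by the cytoplasmic mean, and look for a drop relative to solvent. Use endogenous YB-1 for the granules, since the HuR and TIA-1 backgrounds are changing. Plot granule signal against that ratio across doses and pretreatment times, and confirm phosphorylation on your blot. To ask about PKR itself, deplete it genetically.

Remember that this is a correlation from one cell line. HuR reports the shift, but may not cause the suppression.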